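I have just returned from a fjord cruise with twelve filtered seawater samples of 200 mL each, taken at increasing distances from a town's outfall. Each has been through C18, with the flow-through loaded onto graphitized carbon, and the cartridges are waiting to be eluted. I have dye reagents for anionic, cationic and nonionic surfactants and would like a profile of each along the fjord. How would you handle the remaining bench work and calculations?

Label twenty-four vials, because every cartridge needs its own. One vial per station might seem more sensitive, but your C18 has caught most of the recoverable anionics and your carbon most of the cationics. Put them together and even a modest anionic share will depress the cationic color, while a large excess can erase it. Cationics also push nonionic values upward.

Elute with 8 mL of acetonitrile, evaporate under nitrogen, and take up each residue in 4 mL of ultrapure water. The split is imperfect, so assay every vial for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL). Subtract that cartridge type's blank, divide by the calibration slope, and account for any extra dilution. A station's value for each class is then (C_C18 + C_carbon) × 4/200.

Reserve the leftovers for diluted pairs with and without a cationic spike, since a weak increase points to lingering masking. Cationic recovery may be under half, but the evidence is slim, so measure yours by processing a mixed standard in salt water.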